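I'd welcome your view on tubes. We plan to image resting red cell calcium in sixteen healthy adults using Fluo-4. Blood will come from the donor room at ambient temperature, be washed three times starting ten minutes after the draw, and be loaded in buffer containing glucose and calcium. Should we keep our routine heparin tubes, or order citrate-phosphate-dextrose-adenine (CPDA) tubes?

People often worry about anticoagulant carrying over into the assay, but your three washes deal with that.

The other thing I look for is living cells left to metabolise before measurement, since they gradually depart from the state you wanted to record. Over one to three days in warm heparin, red cells can become leaky and read high for calcium, probably through loss of fuel. That is why shipped blood is better sent in CPDA at 4°C, although findings are mixed and anyone shipping should check against fresh samples.

Such depletion takes hours, and your cells are being washed within ten minutes, then supplied with glucose. Fresh cells give similar resting signals from either anticoagulant, so new tubes would gain you nothing. Keep the heparin, carry it over at room temperature, and load as planned.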